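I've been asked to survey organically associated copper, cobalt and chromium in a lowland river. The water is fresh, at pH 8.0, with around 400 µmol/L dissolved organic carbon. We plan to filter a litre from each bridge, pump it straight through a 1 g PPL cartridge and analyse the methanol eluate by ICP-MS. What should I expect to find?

The claim will be about the river, but the measurement covers only what survives a separation. If the rejected part differs from the rest, both the amount and the proportions come out wrong. I remember this from retinal flat mounts, where dissection trims off the sparsely populated edge, so that total cell counts fall while apparent density rises.

My cartridge trims by charge. At pH 8 most organic ligands are charged, and they will leave with the water, taking their metals along. I should expect low copper and cobalt and hardly any chromium, and might wrongly decide that chromium has nothing to do with organic matter here.

I would have hesitated over acid, since it breaks up complexes. But in fresh river water, protonating the ligands roughly quadruples carbon retention. Copper per unit carbon halves, so its yield still doubles, while cobalt rises fourfold and chromium tens of times. For copper, that gain would be gone by mid-estuary.

So I'll take each filtrate to a measured pH of 2 with trace-metal-grade HCl before loading. Even then I may recover only 5–12% of dissolved copper and cobalt, and I'll label the results as extractable by PPL at pH 2.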